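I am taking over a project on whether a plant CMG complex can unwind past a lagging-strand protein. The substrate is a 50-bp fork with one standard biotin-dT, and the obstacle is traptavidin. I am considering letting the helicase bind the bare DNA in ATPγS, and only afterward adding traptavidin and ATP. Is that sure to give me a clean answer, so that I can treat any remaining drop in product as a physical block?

Getting CMG onto the fork before traptavidin is the step to keep. Otherwise, poor loading can masquerade as a stopped helicase. With fly and yeast CMG, pre-binding can cost half the product, probably by obstructing helicase binding, and loading first removes that loss.

But no, it isn't sure to give a clean answer here. It is the sensible default for a plant enzyme, and I still have to check that mine loads in ATPγS without unwinding. Traptavidin might also bind incompletely to loaded forks, hiding a block. Or it might stabilize the duplex and lower the yield without physically stopping CMG.

I'll find saturating conditions by gel shift and put excess free biotin in the ATP mix. On the labeled, modified strand, the bound fraction must match that from a reaction without free biotin. Duplex challenged without helicase must keep its traptavidin for the full assay.

Then I'll compare no obstacle, obstacle first and helicase first in one run. If both orders inhibit, I'll do a single-turnover time course and a melting assay before claiming a physical block.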